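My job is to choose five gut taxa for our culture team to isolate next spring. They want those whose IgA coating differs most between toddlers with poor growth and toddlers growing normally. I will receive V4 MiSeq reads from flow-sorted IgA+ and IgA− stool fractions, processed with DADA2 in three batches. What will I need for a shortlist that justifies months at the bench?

Each child's IgA Index comes from two libraries, often sequenced to unequal depths. The overall profile varies with that imbalance even after rarefaction, though depth may not be the cause, so my ranking could inherit it. I'll save log2(IgA+ reads / IgA− reads) from the raw counts, check that the growth groups overlap on it, and test it with batch by PERMANOVA. Then I'll model each taxon with and without that term, always including batch, since adjustment isn't proven more accurate. I'll hand over both rankings and favor taxa supported by both.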